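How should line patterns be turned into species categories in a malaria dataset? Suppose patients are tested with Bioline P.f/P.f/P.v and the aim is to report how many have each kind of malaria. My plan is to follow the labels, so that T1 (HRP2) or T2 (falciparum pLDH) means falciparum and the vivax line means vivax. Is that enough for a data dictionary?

You need one more category, for T2 with no other test line. Falciparum usually produces T1 and sometimes gives T2 alone, but some malariae and ovale infections also give T2 alone on this product. Following the labels can overstate falciparum, raise false alarms about hrp2/3 deletions and leave ovale patients without relapse prevention. Intensity does not settle it, as malariae can make a dark line.

For each such patient, proceed as follows.

1. Start treatment that covers falciparum without waiting for further tests.
2. Record malaria with the species still open, outside the falciparum total.
3. Obtain expert microscopy or PCR for all four species, and update the record. This is the step that supplies the answer.
4. Consider deletion testing if it is falciparum, or relapse prevention if it is ovale.

The extra category is the first thing to try, though its value for surveillance has not been established. If nobody resolves the entries, you will lose real falciparum cases wherever deletions are frequent.

Findings are not uniform across laboratories, so also find out how your own lots behave.

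1. Locate records or stored blood for roughly ten infections that PCR showed to be malariae only or ovale only. Choose them without regard to the rapid test, since some produce no test line at all.
2. Add falciparum and uninfected controls, and make sure that they read as expected.
3. Tabulate the line patterns by species.

If any malariae or ovale sample shows T2 alone, keep confirming each case. Zero out of ten is still compatible with a true rate of up to about three in ten, so relax the rule only after PCR also finds falciparum in a run of your T2-only patients.

For now, write "T2 only: species unresolved, confirmation required" into your dictionary.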